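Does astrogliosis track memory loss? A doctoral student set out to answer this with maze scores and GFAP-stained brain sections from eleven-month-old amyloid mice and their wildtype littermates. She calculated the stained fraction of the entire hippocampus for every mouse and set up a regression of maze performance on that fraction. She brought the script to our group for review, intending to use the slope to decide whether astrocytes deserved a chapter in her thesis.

In a brain with plaques, GFAP can build up in clusters near deposits while fading elsewhere. A mouse with marked focal gliosis can therefore have less overall coverage than a wildtype, which could flatten or reverse her slope. We recommended rebuilding the predictor first.

She should keep her fixed-threshold masks and pass them through ImageJ's Analyze Particles, retaining objects of 1400 µm² or more at any circularity, without watershed or hole filling. That size is a starting point for 40 µm sections at 10×. She should confirm that it keeps clusters and drops most single cells, then lock it before consulting the maze scores.

Each mouse then gets two values: 100 × summed positive area / summed region area, and 100 × summed retained area / summed region area. She needs both for the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, and should relate each to performance, allowing for genotype, litter and multiple testing.

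Many labs find that total coverage simply rises, so she should plot the two measures together to see whether they diverge in her animals.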